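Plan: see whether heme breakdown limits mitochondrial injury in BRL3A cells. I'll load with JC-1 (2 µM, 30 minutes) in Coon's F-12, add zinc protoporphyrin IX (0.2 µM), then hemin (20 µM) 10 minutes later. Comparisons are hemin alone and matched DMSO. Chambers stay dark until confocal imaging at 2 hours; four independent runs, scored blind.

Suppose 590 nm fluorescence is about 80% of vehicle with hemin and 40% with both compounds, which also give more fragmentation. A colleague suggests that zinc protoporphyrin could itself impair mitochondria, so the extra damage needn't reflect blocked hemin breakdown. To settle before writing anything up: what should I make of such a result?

Let's start with what your colleague's explanation requires. Hemin leaves 80% of the signal and the combination leaves 40%. If the compounds act independently, zinc protoporphyrin alone must roughly halve the red fluorescence, and also fragment mitochondria, within two hours.

We're giving it at 0.2 µM, a hundredth of the hemin concentration. It is a potent competitive inhibitor of heme oxygenase, so substantial inhibition is plausible at that dose, whereas its off-target effects are mainly a concern at micromolar levels. It can also photosensitise cells, but we keep the chambers dark, and brief imaging leaves little opportunity for that. Nor would it add much as a membrane-loading porphyrin, since it raises the total by only 1%. Direct toxicity large enough to explain this result is therefore unlikely.

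Could we be looking at an optical effect? Hemin absorbs visible light and might dim JC-1, but both treated groups receive the same amount. Zinc protoporphyrin itself emits near 590 nm, which would tend to add signal and hide a loss. The extra fragmentation also supports real injury, provided we score shape in a way that still shows depolarised mitochondria, since a patchy red signal can make an intact network look broken. The green channel helps here and gives us a red-to-green ratio.

So we can reasonably read this result as evidence that heme oxygenase activity limits acute hemin-induced depolarisation and fragmentation in BRL3A cells. At two hours, much of that protection probably comes from enzyme already present. We should add a chamber with 0.2 µM zinc protoporphyrin alone to answer your colleague directly, and I expect it to sit close to vehicle. The write-up should describe pharmacological inhibition and leave open whether protection comes from removing heme or from making products such as bilirubin and carbon monoxide.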